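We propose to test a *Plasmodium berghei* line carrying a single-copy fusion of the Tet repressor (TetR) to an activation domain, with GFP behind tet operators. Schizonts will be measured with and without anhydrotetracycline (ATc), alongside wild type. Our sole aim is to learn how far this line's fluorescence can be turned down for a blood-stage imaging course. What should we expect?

Reviewer's comment: The comparison takes a whole protein off DNA, and such designs can assign one component an effect that belongs to another. In marrow cytometry, similarly, leaving antibodies out conceals their nonspecific binding to mast cells, which then pass for other lineages. Here, TetR itself can drive the reporter, inflating the domain's apparent activity.

That error requires a claim about the domain, however, and you make none. Whatever share of the fluorescence comes from TetR, ATc acts on it too, and it counts toward the dimming you want.

Expect fluorescence to fall, by an amount you must measure. Proceed as proposed: compare treated and untreated schizonts at the same stage, subtract wild-type autofluorescence from both, and report the reduction as this line's repression by ATc.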